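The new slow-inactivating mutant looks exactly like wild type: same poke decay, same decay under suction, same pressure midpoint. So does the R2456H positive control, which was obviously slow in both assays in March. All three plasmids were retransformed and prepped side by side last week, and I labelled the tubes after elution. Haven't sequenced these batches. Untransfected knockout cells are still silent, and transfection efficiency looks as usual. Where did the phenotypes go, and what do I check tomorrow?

My best bet is that both mutant tubes contain wild-type plasmid. R2456H losing its phenotype in two assays just after a shared prep points to the DNA, so the new mutant is still untested.

- Most likely, wild type went into all three preps, through the wrong source tube, plate or culture, or carryover between them. Retransform from verified stocks.
- The labels may have been swapped after elution. A simple swap would leave R2456H in another tube, so this fits only if you haven't recorded from the new "wild-type" prep. If that one is slow, you have a swap.
- Less likely, the preps are right and the wrong DNA went into the transfections. Correct sequences would point here, so repeat with fresh dilutions.

Tomorrow, send all three preps and their source stocks for whole-plasmid sequencing, which also catches rearrangements. Sanger across both mutation sites in every tube will do if it's faster. Look for mixed bases.

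Also transfect the actual March R2456H DNA, if any remains, beside the new batch and wild type. If only the March DNA gives slow currents, the prep is at fault. If sequence-verified R2456H is still fast, compare holding potential, solutions and cell passage with March.

Remake any bad preps from single colonies, label tubes and columns beforehand, and sequence before recording. Set aside this week's data until you know what each tube held.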